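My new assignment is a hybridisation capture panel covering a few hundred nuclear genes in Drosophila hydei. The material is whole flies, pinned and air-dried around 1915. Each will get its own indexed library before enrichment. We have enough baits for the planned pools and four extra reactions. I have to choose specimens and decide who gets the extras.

Capture rewards plentiful input, which tempts me toward the large females. But baits can only retrieve molecules that survived, and in such small dried insects a larger body may mean longer decay before drying. Even a male weighing a milligram can hold enough for a whole genome.

I will therefore pick males where sex is irrelevant and earmark three spare reactions for the females I keep. Not every lab sees this effect, so I will skim the unenriched libraries and compare the sexes on insert length, mapping and duplicates before pooling.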